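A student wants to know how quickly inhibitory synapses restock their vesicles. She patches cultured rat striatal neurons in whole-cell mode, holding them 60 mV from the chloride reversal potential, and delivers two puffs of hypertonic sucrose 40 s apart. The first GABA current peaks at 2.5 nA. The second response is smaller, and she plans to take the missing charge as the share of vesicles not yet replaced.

Question 1. Could the second response shrink even if every vesicle were replaced?

Yes. Sucrose can increase access resistance, so more voltage is lost across the pipette tip. With full replacement, the peak ratio is about 1/(1 + IΔR/V), where I is the first peak, ΔR the added uncompensated resistance and V the driving force. A doubling from 8 to 16 MΩ would give 0.75 here. Charge generally falls less.

Question 2. What should she add to her recordings?

She should hyperpolarize by 5 mV about 100 ms before each puff and divide that voltage by the capacitive peak to obtain resistance. A roughly twofold rise is plausible but sparsely documented, and checks at only the beginning and end can miss a reversible change. If voltage errors are appreciable, she can test their influence by converting current magnitudes to I/(1 − IR/V), with each puff's uncompensated R, before removing the plateau and integrating.

Question 3. What does her charge ratio measure?

It measures relative recovery, suitable for comparing groups with similar currents and resistance changes. An absolute fraction would also require complete depletion, no lingering desensitization and no chloride shift.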